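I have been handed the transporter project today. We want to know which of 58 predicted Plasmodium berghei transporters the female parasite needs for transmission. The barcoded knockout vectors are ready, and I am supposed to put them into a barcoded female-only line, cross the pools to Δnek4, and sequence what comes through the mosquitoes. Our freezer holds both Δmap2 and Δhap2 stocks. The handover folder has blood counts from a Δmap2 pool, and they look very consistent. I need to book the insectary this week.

Before booking the full screen, I must take a pilot cross all the way to salivary glands and follow the background barcode. For each replicate and stage, I will calculate background reads / (background reads + target reads). Each mutant has one barcode of each kind, so a neutral background should stay at 50%.

Those tidy blood counts tempt me to use Δmap2, but they say nothing about life after fertilization. Its share is liable to sag and scatter in both oocysts and sporozoites, possibly through faulty sporozoite development. I will start with Δhap2. The evidence for that preference is thin, so it too must pass in our mosquitoes. If the share drops, or scatters much more than in blood, I change lines. Any Δmap2 hits would be provisional, and I should not assume that odd shares mean bad sequencing.

What about scale? Only around 20 oocysts get established per mosquito, so I want two pools of 29, with a few controls added, and four replicates of about 50 mosquitoes per pool. I will keep mouse passages to a minimum and distrust anything starting below about 1%.

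Blood sampling must wait until at least day 5 after transfection, when selection has cleared parasites without a target barcode. Midguts come about 12 days after the feed, and glands at 21 days.

For scoring, I will divide each target's frequency in mosquitoes by its frequency in the blood they ate. Only target reads go in the totals, since a shrinking background would otherwise lift every target. That will not remove genetic interactions.

I also need known transmission-defective knockouts to drop out, a wild-type run of each pool to reveal background interactions in blood, and clonal knockouts to confirm hits.

Finally, a flat barcode will not clear a transporter. The male's intact allele may rescue it, and an oocyst that copies DNA without making sporozoites looks normal until I sample glands.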